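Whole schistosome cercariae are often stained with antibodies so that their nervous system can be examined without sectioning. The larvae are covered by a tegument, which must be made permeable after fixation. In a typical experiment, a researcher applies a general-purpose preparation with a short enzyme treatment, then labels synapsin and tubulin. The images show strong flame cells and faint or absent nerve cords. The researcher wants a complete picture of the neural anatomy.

Why is stronger digestion the wrong response?

It assumes that the antibodies cannot get in, when their binding sites may be gone. Proteinase K compromises synapsin staining, probably by cleaving the epitope. As little as five minutes at 2 µg/mL also often abolishes tubulin labeling of nerves, although flame cells remain bright and make the specimen look successful.

How should the larvae be prepared for synapsin?

Use longer fixation and detergent alone. Combine the suspension vigorously with the same volume of 8% formaldehyde in artificial pond water, and hold it at the resulting 4% for 2 hours. After rinsing, treat with 1% SDS in PBS for 20 minutes. Rinse, block and add antibodies, using no protease at any stage.

How far can this advice be trusted?

It rests on qualitative observations with the monoclonal raised against Drosophila synapsin. The procedure also works in miracidia, but it is unestablished for adults or other synapsin antibodies. With a new antibody, prepare one aliquot with digestion and one without, and assess every structure of interest separately.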